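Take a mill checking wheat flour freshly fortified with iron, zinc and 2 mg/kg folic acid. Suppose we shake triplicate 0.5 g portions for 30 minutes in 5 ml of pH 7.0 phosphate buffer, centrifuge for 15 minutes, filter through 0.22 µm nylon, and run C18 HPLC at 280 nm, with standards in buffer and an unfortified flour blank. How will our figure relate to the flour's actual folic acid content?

We expect a figure close to the actual content, with 2 mg/kg giving about 0.2 µg/ml in the extract, which is measurable at 280 nm. We would read low if much of the vitamin stayed on the flour or filter, but that would require it to be poorly soluble, trapped or strongly adsorbed. Freshly added folic acid lies free among the flour particles, and at pH 7 it is an anion, soluble far above this concentration, so 30 minutes of shaking is ample. Buffer left in the pellet does not lower the concentration we inject, and neutral phosphate limits binding to nylon. Any losses should be small, and our figure should fairly represent the flour.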